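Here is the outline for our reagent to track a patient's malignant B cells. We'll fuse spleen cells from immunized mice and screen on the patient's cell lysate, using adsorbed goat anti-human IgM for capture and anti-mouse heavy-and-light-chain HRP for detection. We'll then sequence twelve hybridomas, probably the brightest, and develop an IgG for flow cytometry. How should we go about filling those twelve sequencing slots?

Fill them by isotype, lysate dependence and specificity. Brightness alone could spend your budget on clones whose only qualification is secreting IgM. Your conjugate sees that class, and such clones come up positive in this capture format even when the antisera are adsorbed.

Add a pilot plate carrying irrelevant mouse IgM and IgG at the levels expected in culture fluid, each with and without lysate. If the IgM produces color, split the supernatants between your planned assay and one developed with protein G-HRP. Coat the latter with F(ab')2 anti-human IgM, since whole goat IgG would bind the detector. No IgM clone will register there, even a real binder, which is acceptable when the product is to be an IgG.

Don't let protein G alone decide the shortlist. Your original conjugate covers mouse subclasses better, so a hit unique to it may be a useful IgG. Isotype all hits and repeat them without lysate. Test the lysate-dependent IgGs against unrelated human IgM and on patient and normal B cells, then subclone and sequence up to twelve of the most selective.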